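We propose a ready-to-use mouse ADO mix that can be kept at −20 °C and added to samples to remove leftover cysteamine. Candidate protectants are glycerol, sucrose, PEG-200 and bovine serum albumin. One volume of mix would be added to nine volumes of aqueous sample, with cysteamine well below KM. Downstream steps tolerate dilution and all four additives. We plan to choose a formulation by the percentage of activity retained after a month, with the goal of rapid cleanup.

The primary outcome will be absolute activity after storage, at the final reaction composition. Percentage retention would hide the fact that sucrose, PEG-200 and albumin inhibit this reaction, whereas 55% glycerol makes it about sevenfold faster at low cysteamine.

The dilution must also change. A tenfold dilution of a 55% mix leaves 5.5% glycerol, which gives little benefit. Each 1 mL reaction will instead contain 100 µL of mix in 55% glycerol, another 495 µL of glycerol, and sample and buffer to volume. Final conditions will be 55% (v/v) glycerol, 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C.

Before and after storage, we will measure initial hypotaurine formation in triplicate at 0%, 5.5% and 55%, using buffer-exchanged enzyme for the zero point. Enzyme-free blanks and standards will match each level. Shelf life will be judged from fresh and stored mix at equal glycerol, and cleanup time from residual cysteamine.

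We will develop the glycerol formulation and specify 55% in the final reaction.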